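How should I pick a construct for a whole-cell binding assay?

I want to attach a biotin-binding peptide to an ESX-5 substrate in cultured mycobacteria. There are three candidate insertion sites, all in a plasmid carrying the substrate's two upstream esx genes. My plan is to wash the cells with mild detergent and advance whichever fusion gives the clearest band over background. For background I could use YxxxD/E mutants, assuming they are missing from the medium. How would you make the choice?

Change the background control first, because your ranking depends on it. Use versions lacking the upstream esx pair.

For one heterologously expressed ESX-5 substrate in Mycobacterium marinum, a motif mutation stops release into the medium while leaving the protein extractable with Genapol. Removing its esx pair makes it undetectable in both fractions, although it is still present in the cells. Not every motif mutant persists like this, but you should treat release and extractability as separate for your fusions. Otherwise you could subtract a strong mutant band and discard a useful construct.

1. Grow each intact fusion alongside its pair deletion.
2. Harvest the cells and TCA-precipitate the supernatant.
3. Rotate the intact cells in 0.5% Genapol X-080 in PBS for 30 minutes at room temperature, then separate the extract from the cells.
4. Blot cells, supernatant and extract together. Probe for the fusion, for GroEL to reveal lysis, and for PE_PGRS to show secretion and extraction.
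5. Because these are new substrates, include a dilution series of each intact sample. Find the dilution whose cellular fusion signal matches the deletion. You want an extract band at that dilution and none from the deletion.
6. If the deletion retains a band or is expressed too weakly to compare, the next control to try is an ESX-5 mutant host.

Passing this comparison does not show that your peptide faces outward. The Esx pair may be needed for delivery to the surface, or its loss may reduce expression or stability enough to remove an incompletely exported envelope pool that the detergent reaches. Your binding assay needs actual exposure.

Shortlist the fusions that give an extract band against a blank control without GroEL leakage, stain those as intact bacteria, and advance the one with the strongest surface staining over its control.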